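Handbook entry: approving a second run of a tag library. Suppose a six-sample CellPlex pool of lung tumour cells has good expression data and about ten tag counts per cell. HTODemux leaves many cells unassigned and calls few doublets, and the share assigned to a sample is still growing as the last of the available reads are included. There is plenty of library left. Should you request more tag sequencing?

Ten counts per cell is about a tenth of the depth at which most callers perform well.

1. Note the trend. In such pools, excessive depth makes HTODemux and GMM-Demux mislabel singlets as doublets, which calls for demux_tags or deMULTIplex2. Here doublets are scarce and assignments are improving, so reads are the limitation.
2. Aim for roughly 100 counts per cell, to give unassigned cells enough evidence.
3. Plan to downsample the merged reads, since that will show where gains level off.
4. Keep HTODemux and order the extra sequencing.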